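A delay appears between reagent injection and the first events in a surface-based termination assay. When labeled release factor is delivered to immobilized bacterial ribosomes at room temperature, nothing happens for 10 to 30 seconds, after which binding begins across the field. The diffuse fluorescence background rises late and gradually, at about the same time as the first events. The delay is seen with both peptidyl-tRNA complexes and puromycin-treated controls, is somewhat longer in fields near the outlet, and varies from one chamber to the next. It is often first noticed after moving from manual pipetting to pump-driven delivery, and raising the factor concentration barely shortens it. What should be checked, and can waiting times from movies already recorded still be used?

This is almost certainly delivery lag, since the background reports when the factor arrives.

1. Check dead volume by injecting free dye. Just 20 µL at 60 µL/min takes 20 seconds. Shorten the tubing and preload factor close to the inlet.
2. If the rise remains gradual, deliver at least five chamber volumes at higher flow.
3. If timing varies, check for bubbles, leaks, soft tubing and plunger slack.

Existing movies are partly usable. Set time zero to each field's half-maximal background rise, and fit arrival times only if typical waits are much longer than that rise. Faster binding requires modeling the changing concentration or repeating with rapid delivery, manually if necessary. Bound lifetimes remain usable, as do intervals between events after the background plateaus.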